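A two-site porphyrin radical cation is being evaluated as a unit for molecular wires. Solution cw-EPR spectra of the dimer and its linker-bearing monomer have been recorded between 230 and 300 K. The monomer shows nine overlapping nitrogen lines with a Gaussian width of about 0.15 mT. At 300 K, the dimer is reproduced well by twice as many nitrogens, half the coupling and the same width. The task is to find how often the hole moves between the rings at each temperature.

First measure the proton couplings hidden in the monomer's line width, so that they can be exchanged explicitly. Record frozen-solution ¹H ENDOR of both compounds; matching spectra support transferring the monomer's couplings. Simulate the ENDOR, including contact and dipolar terms, and rescale DFT spin populations if they overweight the linker.

Put the largest isotropic proton couplings beside nitrogen in a two-site model, with each nucleus coupled only while the spin occupies its site. At each temperature, refit the monomer's residual width using this model with negligible exchange, or the protons will be counted twice. Fix that width and fit only the dimer's rate, k.

The good halved-coupling fit establishes neither negligible protons nor fast exchange. Hopping narrows the proton contribution by up to √2, while a finite rate adds broadening, and the two can cancel. Nitrogen-only simulations omit the narrowing, so expect poor fits or inflated rates. This explanation is theoretical and the evidence comes from one dimer, so fit with and without protons to measure your own bias.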